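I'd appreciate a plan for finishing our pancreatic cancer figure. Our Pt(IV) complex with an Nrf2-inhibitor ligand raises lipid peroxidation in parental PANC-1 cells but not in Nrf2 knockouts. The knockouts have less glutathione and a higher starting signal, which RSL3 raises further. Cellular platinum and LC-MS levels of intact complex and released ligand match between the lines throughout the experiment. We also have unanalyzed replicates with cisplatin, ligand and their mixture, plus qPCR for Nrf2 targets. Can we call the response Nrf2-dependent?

Yes, your data support that reading. A silent knockout becomes ambiguous when losing the gene also reduces drug entry or slows reduction of the prodrug. Whether that happens seems to vary across compounds and laboratories, so it is checked by measuring uptake and release in each line. Your platinum and LC-MS time courses have already answered that question. The lower glutathione does not override a direct measurement, so proceed with the ordinary analysis.

1. Summarize peroxidation once per independent experiment for each line and treatment, averaging technical replicates first. Use the same background correction and analysis settings throughout.

2. Plot the unnormalized signals, then calculate fold change as treated/vehicle within each line. Readers should see the higher knockout baseline as well as the missing increase.

3. Test the difference between responses directly, since your claim rests on this comparison. Fit log signal against genotype, treatment and their interaction, with experiment as a block. Report the interaction and its confidence interval. Significance in one line and none in the other is not itself a test of a difference.

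4. Put RSL3 in the same panel to show that the knockout signal can rise. Place the existing uptake and release curves next to it, with glutathione as background information.

5. Analyze the cisplatin, ligand and mixture arms in the same way, and use the qPCR to see whether Nrf2 targets fall in parental cells. If the ligand lowers them but causes no peroxidation by itself, present it as a possible sensitizer to platinum. Dependence on Nrf2 leaves room for platinum to contribute.

Provided the interaction bears out the pattern you describe, write that the peroxidation response was lost in Nrf2-knockout cells despite comparable uptake and release, supporting an Nrf2-dependent mechanism. You need no further activation experiments for that statement.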